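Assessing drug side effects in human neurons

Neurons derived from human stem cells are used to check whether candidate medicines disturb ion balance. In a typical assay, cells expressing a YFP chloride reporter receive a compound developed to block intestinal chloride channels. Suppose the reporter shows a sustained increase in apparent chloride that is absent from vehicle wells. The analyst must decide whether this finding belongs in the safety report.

A compound's intended action does not fix the direction in which chloride moves. If it depolarizes a neuron, chloride can accumulate through the remaining pathways, with the equilibrium concentration climbing by roughly half for 10 mV. Labeling the signal as acid quenching could therefore conceal a true side effect.

Two measurements guide the decision. The first repeats the exposure in a gluconate-based medium retaining about 8 mM chloride, which removes most of the inward gradient. An increase that depends on normal external chloride is probably influx. One that occurs in both media suggests acidification or optical interference. A separate pH probe guards against effects of the medium itself.

The second follows membrane potential during exposure, using gramicidin perforation to leave internal chloride undisturbed. Passive loading is possible only when voltage exceeds the chloride reversal potential. This must be measured, because stem-cell-derived neurons are often immature and already rich in chloride.

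Report a supported increase as a possible side effect. Depolarization is not well established as the cause of such increases, so claim it only if fixing the voltage suppresses the response.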